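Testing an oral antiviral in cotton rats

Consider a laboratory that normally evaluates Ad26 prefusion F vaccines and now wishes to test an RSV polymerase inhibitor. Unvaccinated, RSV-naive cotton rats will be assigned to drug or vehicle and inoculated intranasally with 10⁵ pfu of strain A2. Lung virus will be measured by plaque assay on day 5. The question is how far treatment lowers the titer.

The standard challenge suits this experiment. A2 becomes a poor choice when lung infection is needed in cotton rats that have seroconverted to an A2-based Ad26 prefusion F vaccine, because their lungs are almost always culture-negative. That case calls for a borderline vaccine dose and RSV B Wash 18537. These animals have no RSV immunity, so A2 will replicate readily in the vehicle group and leave room to see a drug effect. Randomize the animals, keep A2 at 10⁵ pfu, and compare log titers per gram of lung.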